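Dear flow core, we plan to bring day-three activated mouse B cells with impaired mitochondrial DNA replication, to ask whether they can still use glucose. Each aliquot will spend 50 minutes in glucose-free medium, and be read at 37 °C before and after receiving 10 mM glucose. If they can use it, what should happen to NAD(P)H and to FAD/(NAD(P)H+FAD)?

Thanks for the details. A redox ratio from chronically impaired cells always makes us pause, since prolonged defects can reset the baseline. Mutants like yours can retain near-resting NAD(P)H and show a higher ratio than activated controls despite respiring less. The reason is unproven and labs' findings vary, so anyone ranking genotypes by respiration has to check it locally.

That error arises from comparing the baselines of cells with different histories. Your comparison is between one aliquot and itself, just before and after feeding, so its history is the same in both readings. Glucose metabolism generates NAD(P)H even when respiration is poor.

Expect the ordinary result, then. If the cells can use glucose, NAD(P)H will rise and the ratio will fall. Go ahead with the 10 mM addition as planned, and report each aliquot's change from its own starved reading.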